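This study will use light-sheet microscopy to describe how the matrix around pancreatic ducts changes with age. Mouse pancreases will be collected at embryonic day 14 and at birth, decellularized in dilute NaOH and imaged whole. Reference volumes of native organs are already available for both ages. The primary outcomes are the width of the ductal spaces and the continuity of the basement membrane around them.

Immature pancreatic matrix can cave in once its cells are gone, even after mild extraction. An apparent age difference could therefore reflect how well each stage survives processing. We will prevent this by crosslinking intact organs with the carbodiimide EDC before any solvent or lysis step. EDC is thought to remain outside intact cells, whereas aldehydes would fix their contents too.

All incubations will be agitated, and steps 1 to 4 will each end with thorough ultrapure water rinses.

1. Freshly dissected organs will receive 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. The solution will be newly made and free of Tris and EDTA.
2. Acetone will follow, for 30 minutes for embryos or 2 hours for newborns, with a change halfway.
3. Organs will remain in 10 mM NaOH only until fully transparent, about 8 or 20 minutes respectively.
4. They will be digested with about 500 U of DNase I at 37°C for 30 minutes or 2 hours respectively.
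5. Scaffolds will be washed for three days in PBS with penicillin and streptomycin, then equilibrated in medium for 4 hours.

Before comparing ages, we will examine sections and whole mounts of native organs, crosslinked scaffolds and scaffolds made without EDC. Acceptance requires open epithelial spaces, unbroken laminin and collagen IV, and loss of nuclei, cytoplasm and E-cadherin. Residual E-cadherin will prompt a milder crosslink, since excessive treatment could attach surface proteins to the matrix.

Support for shape preservation is qualitative, so widths and continuity will be reported alongside native values at each age. We will draw no developmental conclusions about sulfated glycosaminoglycans, because most are lost despite crosslinking.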